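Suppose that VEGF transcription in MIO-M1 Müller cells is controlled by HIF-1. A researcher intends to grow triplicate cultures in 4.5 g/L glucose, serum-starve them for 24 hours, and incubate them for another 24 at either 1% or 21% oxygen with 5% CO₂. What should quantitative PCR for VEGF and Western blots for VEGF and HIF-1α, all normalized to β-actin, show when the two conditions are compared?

At 21% oxygen, prolyl hydroxylases mark HIF-1α for rapid destruction. At 1% they slow down, allowing HIF-1α to accumulate and, on your premise, drive VEGF transcription.

You might wonder whether starvation followed by hypoxia would leave you measuring dying cells. It would take substantial death to obscure this response, and that is unlikely here. Müller cells are strongly glycolytic, 4.5 g/L glucose provides ample fuel, and a day at 1% oxygen is generally well tolerated.

Two handling points affect the size of the protein signals. HIF-1α decays within minutes of reoxygenation, so lyse promptly on ice. VEGF is secreted, so a lysate blot can understate its production, although the pool passing through the cell should still rise. Neither should reverse the comparison.

Relative to β-actin, you should see more VEGF mRNA at 1% oxygen, roughly severalfold, a clearly stronger HIF-1α band against a faint or absent one at 21%, and more VEGF protein, probably with a smaller increase than its mRNA.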